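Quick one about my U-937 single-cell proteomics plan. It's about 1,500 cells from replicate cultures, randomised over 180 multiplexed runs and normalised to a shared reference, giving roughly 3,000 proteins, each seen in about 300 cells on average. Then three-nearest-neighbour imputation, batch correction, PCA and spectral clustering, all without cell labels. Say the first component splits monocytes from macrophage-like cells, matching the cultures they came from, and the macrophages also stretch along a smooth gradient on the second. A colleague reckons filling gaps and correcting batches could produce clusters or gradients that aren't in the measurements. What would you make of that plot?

Each cell's protein is digested, tagged and pooled, but only peptides selected for fragmentation in that run are quantified. About 80% of the matrix is therefore empty, largely in patterns shared within runs. Reference normalisation removes much of the run variation, and imputation then copies values between similar cells, which can tighten clusters and smooth scatter. Batch correction could add structure if runs differed systematically in cell type, but randomisation makes that unlikely.

To invent the first component, these steps would have to recover culture identities they were never given. They can only do so if the measurements already carry that information, so imputation may exaggerate the gap but cannot plausibly explain it.

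The gradient has no such external check. Leftover run effects should stretch monocytes too, which favours variation among the macrophages themselves. However, cell size or digestion yield could supply that variation, and neighbour averaging could make it look smoother.

The plot supports a real difference between monocytes and macrophage-like cells, with probable heterogeneity among the latter. Before calling that a biological continuum, repeat the PCA on well-observed proteins without imputation, and confirm that the ordering persists within each culture and does not simply track total signal, tag or run.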